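A blood analyser's job is to sort white cells into types, and some do it by staining the enzyme myeloperoxidase. Neutrophils release this enzyme even during gentle isolation, so some are recorded as monocytes. The channel that measures nuclei is unaffected.

Fluorescent reporter viruses are likewise meant to reveal infected cells. With a virus that fuses and kills its hosts, however, dying cells go dark and must be found by their clumped nuclei. In each case, stress removes a label while structure persists.

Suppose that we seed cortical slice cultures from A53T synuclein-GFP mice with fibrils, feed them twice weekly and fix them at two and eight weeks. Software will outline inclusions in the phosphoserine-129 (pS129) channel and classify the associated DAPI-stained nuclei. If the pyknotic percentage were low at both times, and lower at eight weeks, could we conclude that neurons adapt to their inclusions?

We could not, because the software sees only labelled objects, and failing cells may be unlabelled. Here pS129 corresponds to the enzyme or the reporter. In living mice of this line, a small fraction of inclusions lack it, for unknown reasons, and often have pyknotic hosts. Long-surviving astrocytes also come to hold most inclusions. Neither is established in slices, but either could make neuronal death resemble tolerance. Nuclei alone cannot identify an inclusion, so our structural check must use GFP.

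1. Set GFP size and intensity thresholds on unseeded transgenic slices.
2. Outline compact or flame-shaped GFP inclusions without viewing pS129.
3. Score pyknosis and pS129 independently. If the suspicion is right, negative inclusions should have pyknotic hosts more often.
4. Support the negative calls with ubiquitin staining, and death with TUNEL.
5. Identify hosts with NeuN and GFAP, keeping unlabelled cells, and report pyknosis among all GFP-defined hosts by cell type at each time.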